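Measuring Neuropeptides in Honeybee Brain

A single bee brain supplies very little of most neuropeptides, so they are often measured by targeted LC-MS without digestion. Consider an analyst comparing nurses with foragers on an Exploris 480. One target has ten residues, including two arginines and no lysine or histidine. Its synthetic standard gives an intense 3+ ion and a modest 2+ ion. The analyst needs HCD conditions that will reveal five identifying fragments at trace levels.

Begin in the mid-teens of normalized collision energy (NCE) for a short 3+ peptide with fewer than three Arg, Lys and His residues altogether. The N-terminal amine does not count. A proton left without a basic side chain probably eases cleavage, so half the customary 30 can suffice. Even the fifth strongest fragment can peak there, while the low twenties may already erode long fragments. Leftover precursor is no reason to go higher.

The 2+ form should start at 26 to 30. A separation of about ten units is plausible but sparsely documented, and must be checked for each peptide and instrument.

Infuse the standard and scan both charges at even energies from 4 to 42, five times each, in random order. Disregard precursor-derived ions and fragments under three residues. Average, rank at each energy, and adopt the setting with the greatest absolute fifth-ranked signal, flanked by lower values. An improvement of at least 50 percent over NCE 30 is clear if a one-sided Welch's test yields p below 0.05. Finish by confirming the dominant charge and recording reference spectra by LC-MS.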